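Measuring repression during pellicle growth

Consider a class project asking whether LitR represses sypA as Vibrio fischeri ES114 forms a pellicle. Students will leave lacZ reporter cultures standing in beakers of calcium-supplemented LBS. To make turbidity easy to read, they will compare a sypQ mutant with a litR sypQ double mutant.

This pair alone cannot speak for pellicles. Losing LitR approximately doubles the signal without sypQ but barely changes it in matrix producers. Include wild type, a litR single mutant and a promoterless control. After assaying aliquots, lyse each beaker's remaining contents, attached growth included, a reasonable though unvalidated precaution against sampling bias. Confirm lysis microscopically, require signals well above the control, and normalize to protein. Compare LitR's fold effect between backgrounds. Agreement permits the nonclumping pair. Where they disagree, use the fully recovered, matrix-producing pair.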